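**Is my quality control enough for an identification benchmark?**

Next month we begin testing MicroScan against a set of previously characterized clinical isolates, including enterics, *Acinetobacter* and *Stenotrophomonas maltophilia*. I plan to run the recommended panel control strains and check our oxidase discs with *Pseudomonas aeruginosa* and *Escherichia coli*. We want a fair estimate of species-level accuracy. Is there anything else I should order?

**Accepted answer:** Checking those two oxidase controls is customary, but it misses borderline behavior. Some products read *S. maltophilia* positive when others don't, and entering that positive can be enough to produce another non-fermenter's name.

Order a second brand. Compare both on your controls plus roughly ten confirmed *S. maltophilia* outside the benchmark, preferring whichever reads them negative while detecting *P. aeruginosa*. This local comparison matters because the evidence is scant. Confirm suspect positives with the different brand, let the better-verified product decide, and recalculate from the same wells. If both read positive, leave it positive.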